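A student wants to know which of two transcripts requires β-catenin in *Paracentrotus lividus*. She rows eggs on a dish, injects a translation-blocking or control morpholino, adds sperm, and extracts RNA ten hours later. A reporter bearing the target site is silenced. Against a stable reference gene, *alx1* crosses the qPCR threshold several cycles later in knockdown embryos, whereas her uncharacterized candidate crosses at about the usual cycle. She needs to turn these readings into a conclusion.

Most people would first calculate fold changes and read them at face value, and here that is right. The reason follows from where the protein comes from.

Let translation run at rate s from fertilization until a block at time b. The β-catenin made in that interval is roughly s × b, and a morpholino cannot remove it. In this species, b of about 20 minutes already suffices for near-control skeletogenic transcription, although the embryos become animalized. Injecting zygotes can therefore hide real dependence.

This student added sperm after injecting. Thus b is effectively zero, the burst is blocked from its start, and the ordinary calculation applies.

Each efficient PCR cycle doubles the product, so starting abundance is proportional to 2^(−Ct). Normalizing gives ΔCt = Ct(gene) − Ct(reference). Comparing treatments gives ΔΔCt = ΔCt(knockdown) − ΔCt(control), so relative expression equals 2^(−ΔΔCt).

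A delay exceeding one cycle means a fall exceeding twofold. After checking independent batches, she should report that *alx1* depends on β-catenin and that her candidate shows no dependence at this stage and threshold.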